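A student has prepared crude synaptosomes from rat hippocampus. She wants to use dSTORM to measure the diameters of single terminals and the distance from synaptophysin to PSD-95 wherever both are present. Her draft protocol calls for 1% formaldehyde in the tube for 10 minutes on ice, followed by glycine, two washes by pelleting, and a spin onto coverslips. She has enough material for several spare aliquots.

**1. Which change to her protocol matters most, and why?**

She should replace the formaldehyde. Even this mild treatment makes free synaptosomes clump, probably because its reversible reactions cannot be fully quenched. Diameters would be inflated, and some distances would span particles that never shared a synapse. Discarding big clumps would leave those small false pairs behind. Ethylene glycol bis(succinimidyl succinate), or EGS, makes stable bonds, can be quenched permanently and adds no visible clumping.

**2. How should she prepare the coverslips and sample?**

She should rinse the glass in ethanol, coat it with 1% 3-aminopropyltriethoxysilane for 20 minutes at 60°C, wash it three times in water and dry it. Keeping spins and delays to a minimum, she suspends the sample in ice-cold PBS and passes it once through a 27-gauge needle. Tris must be absent because it consumes EGS.

She dilutes fresh 100 mM EGS in dry DMSO into the sample to 2–2.5 mM. After 10 minutes, she quenches with 50 mM glycine, pH 7.0, for 30 minutes at 4°C. The suspension then rests on the glass for an hour, where the negative particles bind the positive coating without centrifugation or crosslinking. Two PBS rinses, 10 minutes in 0.05% Triton X-100, blocking and staining follow.

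**3. What must she check before measuring?**

Support for EGS is qualitative and comes from mouse cortex, so she should validate her antibodies and confirm that brightfield sizes match those of an unfixed aliquot at equal density. A dilution series will identify a loading at which chance neighbors are rare. Neither check excludes aggregates that form without fixative. For those, she should mix separately dyed aliquots before processing, or stain for the largely exclusive markers VGLUT1 and VGAT. Particles carrying both labels suggest that some of her pairs are false.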